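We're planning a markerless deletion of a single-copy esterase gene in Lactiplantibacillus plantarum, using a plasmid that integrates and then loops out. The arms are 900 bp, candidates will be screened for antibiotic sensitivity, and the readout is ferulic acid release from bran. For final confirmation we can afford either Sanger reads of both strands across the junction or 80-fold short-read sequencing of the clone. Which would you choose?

Best answer: Think about how much territory each method covers. You want to say that something exists nowhere in the cell, and greater accuracy at a single spot brings you no closer to that. A copy outside the window leaves the result unchanged.

Your Sanger reads would look flawless with or without an esterase gene elsewhere, and sensitivity shows only that the resistance marker is no longer working. If such a copy were expressed, ferulic acid would still be released, and you might assign the activity to some other enzyme.

In Bacillus subtilis, clones made with pMAD can end up with the target at another locus, even from a parent with one copy. The observation is brief and unexplained, so for your organism treat it as a reason to look.

I'd take the genome sequencing. Map the reads to the parent and the plasmid, and require the designed junction, no backbone and no reads from the deleted region, with good coverage elsewhere. If you go with Sanger, add a backbone PCR and a PCR with both primers inside the deleted segment, controlled with parental DNA, no template, and an unrelated locus from the candidate. Keep several independent clones, and call one a knockout only when the reads or that internal PCR show the sequence to be missing.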